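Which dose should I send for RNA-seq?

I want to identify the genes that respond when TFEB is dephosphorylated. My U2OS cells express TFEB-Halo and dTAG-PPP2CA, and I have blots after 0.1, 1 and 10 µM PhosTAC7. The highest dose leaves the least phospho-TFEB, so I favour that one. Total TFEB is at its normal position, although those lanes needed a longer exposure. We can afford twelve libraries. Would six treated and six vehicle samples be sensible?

Needing a longer exposure for a band that has not moved suggests you have less TFEB, still phosphorylated. Chloroalkane HaloTag-dTAG bridges, including PhosTAC7 and HDPIC, can deplete TFEB-Halo increasingly with dose without detectably dephosphorylating it. Choosing the weakest phospho-band could therefore select the strongest depletion, and your gene list would be attributed to the wrong cause. Hold the libraries until you have done the following.

1. Build companion lines with inactive dTAG-PPP2CA H118Q and with dTAG alone. Tune the transduction to equalise expression, as the mutant may run low.

2. Treat all three lines across your dose range and image them at one unsaturated exposure. Calculate abundance as all TFEB signal over loading control, and site phosphorylation as phospho-TFEB over total TFEB. Add lambda-treated lysate, which should run about 20 apparent kDa lower.

3. Pass a condition only if its shift or lower ratio requires compound together with active PPP2CA. Loss shared by the three lines is depletion. Its mechanism is uncertain, and you will have to measure its extent in your cells.

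4. If nothing passes, change the tags and ligand, which need validating for every target. The same phosphatase acts on TFEB rapidly through bromoTAG and dTAG with non-covalent BDPIC, in either orientation. Start at 100 nM for two hours. Overexpressed TFEB should shift within about half an hour, and micromolar doses need not produce a hook effect.

5. Verify the complex by co-immunoprecipitation, and block the shift with a 10- to 100-fold excess of a non-degrading ligand for one tag. Removing BDPIC should return the band to its original height in about one to four hours.

6. Move to endogenous expression, where shifting may be subtler, and check nuclear entry and several transcripts separately. Strong nuclear accumulation can accompany very little gene induction.

Then sequence vehicle and the validated dose in both active and H118Q cells, with three independent replicates each.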